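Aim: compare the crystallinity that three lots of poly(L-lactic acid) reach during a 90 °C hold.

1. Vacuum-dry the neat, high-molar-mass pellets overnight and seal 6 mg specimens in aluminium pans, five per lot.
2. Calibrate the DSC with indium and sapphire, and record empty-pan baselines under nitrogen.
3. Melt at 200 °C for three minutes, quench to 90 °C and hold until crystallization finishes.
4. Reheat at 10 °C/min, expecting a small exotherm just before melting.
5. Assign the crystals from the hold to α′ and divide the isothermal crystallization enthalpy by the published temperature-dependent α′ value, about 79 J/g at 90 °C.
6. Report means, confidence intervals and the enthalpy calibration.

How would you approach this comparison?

My first question is whether the quench outruns crystallization. Dropping 110 degrees should take roughly one to three minutes in a cooled DSC, with only part of that spent in the fastest growth range, around 100 to 130 °C. Neat, high-molar-mass PLLA typically needs several minutes to tens of minutes to crystallize halfway. Little heat should therefore be lost during cooling or the settling transient. A nucleated grade would worry me more.

Could the exotherm instead be too slow to measure? At a rough 25 to 35 J/g, a 6 mg specimen releases about 150 to 200 mJ. Spread over half an hour, that averages around 0.1 mW, comfortably above the ten or so microwatts of drift I would expect from a stable instrument. A faint secondary tail may be missed, but holding to completion gives a final baseline and prevents a slower lot from simply being cut short.

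The melt step also looks balanced. At 200 °C the polymer is roughly 20 degrees above its usual melting peak, which should erase the existing crystals, while three minutes under nitrogen after drying allows little chain scission.

That leaves the denominator. A hold at 90 °C lies well within the range that produces α′, and the small exotherm before melting would fit its reorganization into α. That conversion would complicate a crystallinity taken from the melting peak, but it occurs after the heat being used here has been recorded. The value of about 79 J/g matches both the crystal form and the temperature of that heat release. Any error in it would scale all three lots equally and leave their ranking intact.

I would go ahead as planned. I am fairly confident that the risk of a misleading comparison is low, although the absolute percentages will be less certain than the differences between lots.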